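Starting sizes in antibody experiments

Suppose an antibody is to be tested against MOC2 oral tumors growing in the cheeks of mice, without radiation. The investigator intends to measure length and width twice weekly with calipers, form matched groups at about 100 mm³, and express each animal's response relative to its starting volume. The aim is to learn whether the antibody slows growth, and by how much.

The usual practice accepts the first reading as tumor volume, although nothing has shown that a tumor-free cheek would read differently. In irradiated P029 cheek tumors, tracked by one measurer with access to earlier values, readings near 100 mm³ often correspond to almost no tumor on CT, and calipers capture roughly 60% of CT volume change. Whether this carries over to serial readings of unirradiated tumors is unknown. Single-session MOC2 readings can match CT, but that is known for just one measurer, and others read higher.

The baseline therefore needs a local check. Intermix vehicle-injected mice with mice at enrollment stage. A measurer blind to implantation and previous values reads each cheek twice, entering zero when no tumor can be felt, and the mice are reshuffled between rounds. Then compare the two groups.

If they overlap, first try imaged baselines, such as cone-beam CT with automated left-right comparison, although improved treatment-effect estimates are unproven. If they separate reproducibly, blinded calipers may serve for enrollment. Verify those readings by imaging before calculating fold-change.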